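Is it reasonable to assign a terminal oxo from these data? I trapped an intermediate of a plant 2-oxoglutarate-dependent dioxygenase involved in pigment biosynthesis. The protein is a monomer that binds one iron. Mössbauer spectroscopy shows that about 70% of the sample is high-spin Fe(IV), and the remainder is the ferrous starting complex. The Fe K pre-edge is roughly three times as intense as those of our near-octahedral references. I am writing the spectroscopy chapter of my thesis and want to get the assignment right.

The standard approach reads a severalfold pre-edge increase as evidence for terminal Fe=O, and its weakness is that other short, uneven Fe–O bonds also produce 3d–4p mixing. That matters in oxo-bridged diiron sites, where an asymmetric closed core can be as intense as an open one. Telling those apart requires the Fe–Fe distance and a test of whether the irons are equivalent.

Your protein binds a single iron, so it has no diiron bridges to distort, and you can use the standard reading. High-spin Fe(IV) with a strong pre-edge in this enzyme family is good evidence for a terminal oxo.

Normalize the spectra, subtract 0.30 times the ferrous spectrum, and divide the remainder by 0.70. Fit the pre-edge with the same background and peak functions used for your references. Quote the area with at least 10% uncertainty, and propagate the error in the Fe(IV) fraction as well. Then present the area and Mössbauer parameters together as support for an iron(IV)-oxo intermediate. EXAFS can supply the Fe–O bond length if your chapter needs it.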